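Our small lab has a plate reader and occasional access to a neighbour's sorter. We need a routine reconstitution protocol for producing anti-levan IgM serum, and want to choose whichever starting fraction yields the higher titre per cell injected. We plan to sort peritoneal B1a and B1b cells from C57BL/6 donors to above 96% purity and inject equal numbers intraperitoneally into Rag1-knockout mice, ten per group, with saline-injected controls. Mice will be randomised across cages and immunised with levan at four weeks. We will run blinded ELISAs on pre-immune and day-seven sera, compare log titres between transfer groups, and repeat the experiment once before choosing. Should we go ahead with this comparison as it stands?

Your aim is to find which sorted fraction gives more antibody per cell injected, so the test for each possible artefact is whether it would make the comparison misrepresent your routine protocol.

The sorting antibodies are not necessarily inert. Anti-CD5 coats B1a cells preferentially, other stains can affect signalling or clearance, and the two subsets may tolerate sorting differently. That would matter for a claim about their intrinsic abilities, but your production cells will go through the same staining and sorting, so any such effect belongs in the yield. The same holds for unequal engraftment, expansion in an empty host, and the few percent of contaminating cells. Even if those contaminants contribute disproportionately, they are part of the fraction you would actually inject, and the repeat will show whether the outcome survives a fresh sort.

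Levan may also do more than engage specific B cell receptors, particularly if it carries endotoxin, and B1 cells secrete IgM without immunisation. Both groups receive the same preparation, however, and the pre-immune sera will show how much binding was already present. Antibody made spontaneously still counts towards a useful serum. Rag1-knockout hosts make no immunoglobulin of their own, so the saline group gives you the assay background, while their lack of T cells is no obstacle to a response against a T-independent polysaccharide. Four weeks for reconstitution and a day-seven bleed are reasonable for this IgM response. A different schedule might favour the other subset, but you are choosing for this one.

Randomising across cages protects against microbiota differences being mistaken for a subset effect, and blinding protects the readout. Ten mice per group can detect a difference of about 1.3 standard deviations in log titre with 80% power. A smaller gap could be missed, but the repeat adds sensitivity, and a near tie would make either choice acceptable.

Go ahead as planned. I see little risk that this design would lead you to a materially worse fraction for making the serum.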